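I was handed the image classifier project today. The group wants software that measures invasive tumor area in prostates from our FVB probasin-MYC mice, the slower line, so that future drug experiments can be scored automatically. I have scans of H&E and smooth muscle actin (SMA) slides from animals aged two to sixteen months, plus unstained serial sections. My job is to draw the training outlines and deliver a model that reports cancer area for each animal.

Smooth muscle vanishes before basal cells do in these prostates. A cribriform gland can have hardly any SMA and still be in situ. If I outline every unsheathed gland as cancer, the software will learn my mistake, and testing against my own labels will never expose it.

So I need p63 or keratin 5 on the spare sections before I draw anything. A luminal keratin would mark both precursors and cancer. I'll check that benign glands stain, use SMA to find doubtful edges, and examine those edges for flattened basal cells. Wherever I find none, I'll confirm on a second level, since a few are easily missed.

I need four labels. Prostatic intraepithelial neoplasia (PIN) will cover atypical columnar cells with preserved polarity, open lumens and a largely continuous basal layer. Cribriform PIN will cover stacked, disordered cells bridging the lumen, with some basal cells left and no stromal extension. Apparent microinvasion will cover little buds or nests pushing into stroma where SMA is gone, tagged for basal status. Unequivocal carcinoma will require infiltration of stroma or fat and complete basal loss. The model must output those last two areas separately.

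I also mustn't pick examples by how ugly the nuclei are. Atypia falls from PIN through cribriform lesions to microinvasion, then returns in bigger tumors, so the training set needs bland invasive buds. Lymphocytes are only a hint. I won't require brighter MYC or absent Nkx3.1 either, since MYC can dip and Nkx3.1 may rebound, though accounts of that disagree.

These definitions come without error rates or validated size thresholds. I'll annotate a pilot batch without and then with basal stains, measure my overcalling, and freeze the rules. Then I'll plot the labels by age. I expect PIN throughout, occasional cribriform glands from two months, and microinvasion around a year. If carcinoma is common much earlier, I'll recheck the basal stains before training. Any other strain or driver will need fresh validation.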